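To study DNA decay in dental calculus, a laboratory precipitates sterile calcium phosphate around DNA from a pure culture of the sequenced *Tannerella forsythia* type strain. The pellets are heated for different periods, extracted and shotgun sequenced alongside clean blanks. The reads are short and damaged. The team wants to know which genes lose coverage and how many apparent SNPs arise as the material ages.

The right analysis follows from where the reads originate. At any reference position, observed depth equals depth from the target plus depth from relatives similar enough to align. Mismatches likewise come from strain variation, damage, sequencing error and those relatives.

In excavated calculus, the relatives' contribution can dominate. *Candidatus* Tannerella abscondita aligns to *T. forsythia*, adding mismatches while leaving prtH and forsylisin uncovered. Such samples need assembly and average nucleotide identity to establish their species first.

These pellets received DNA from one known strain, so the relatives' contribution is zero. Direct mapping to that strain's genome is therefore correct.

Align every library with identical settings and remove duplicates. For each gene, calculate relative coverage as its mean depth divided by the genome's mean depth, and follow that ratio across heating times. Plot it against GC content too, because AT-rich genes may drop out preferentially. Count apparent SNPs per callable base at matched depth, setting aside variants fixed in every pellet, which probably came from the culture. The remainder estimates false calls from damage and technical error.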